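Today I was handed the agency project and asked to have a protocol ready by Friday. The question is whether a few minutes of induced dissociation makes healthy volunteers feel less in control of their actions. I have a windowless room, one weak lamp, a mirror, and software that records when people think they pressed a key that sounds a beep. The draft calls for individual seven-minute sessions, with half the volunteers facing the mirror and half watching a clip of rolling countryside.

The control matters most, so I'll start there. Sitting alone in near darkness and passively watching countryside is a mild induction. I'd expect more absorption across the board, and more depersonalization/derealization (DPDR) in average and high dissociators. Immersion may be the reason, though that isn't established. I could lose something like half the agency gap, as a very loose estimate.

1. I'll give controls something to think about by displaying a factual article on fresco painting, with the same room, lamp, and seven minutes. My instruction will be, "Please read this article until I ask you to stop." The clip can only be an extra arm.

2. I'll collect trait dissociation several days beforehand, so the session can't color the answers.

3. I'll take separate DPDR and absorption scores at baseline, after induction, and after the keypress task. That task must be short and start at once, because the state may fade within about ten minutes.

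4. I'll record my predictions. In average and high dissociators, DPDR should rise with the mirror and clip but barely move with reading, while absorption should rise in all three. Low dissociators may show no DPDR change. I needn't mention facial illusions, since that doesn't consistently help.

5. I'll fit condition × time × trait with participant as a random effect. My contrasts will be reading against both inductions, then clip against mirror.

6. I'll examine the readers' own change at low, average, and high trait levels. If their DPDR climbs, similar agency across groups won't show that dissociation is irrelevant.

7. I'll add an agency questionnaire. High dissociators may report less agency even after reading, while the shift of perceived keypress time toward the beep may not depend on trait.

I should stay cautious. Support for reading is thin and comes from students, and the implicit agency evidence is modest. I can't assume any of this extends to patients or to videos with an active task.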